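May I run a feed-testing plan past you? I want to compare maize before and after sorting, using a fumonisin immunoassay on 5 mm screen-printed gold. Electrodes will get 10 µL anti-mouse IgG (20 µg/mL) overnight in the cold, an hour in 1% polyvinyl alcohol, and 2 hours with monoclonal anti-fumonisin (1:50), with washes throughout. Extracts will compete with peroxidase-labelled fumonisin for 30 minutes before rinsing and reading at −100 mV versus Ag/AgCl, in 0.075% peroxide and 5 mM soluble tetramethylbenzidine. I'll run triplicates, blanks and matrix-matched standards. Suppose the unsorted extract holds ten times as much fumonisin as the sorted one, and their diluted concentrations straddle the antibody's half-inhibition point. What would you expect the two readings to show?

I'd expect the unsorted maize to give a clearly smaller reduction current, meaning a less negative reading, than the sorted maize. More fumonisin leaves fewer antibody sites for the labelled toxin, so less peroxidase survives the rinse. That means less oxidised tetramethylbenzidine to reduce at −100 mV. Since your samples straddle half-inhibition, the unsorted one should fall below half the zero-toxin signal after background subtraction, and the sorted one above it. Would the currents differ tenfold? Probably not, since the curve is sigmoidal. With a typical slope and even spacing, I'd guess roughly 25% and 75% of maximum. Reading them against your matrix-matched standards should recover the tenfold concentration difference.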